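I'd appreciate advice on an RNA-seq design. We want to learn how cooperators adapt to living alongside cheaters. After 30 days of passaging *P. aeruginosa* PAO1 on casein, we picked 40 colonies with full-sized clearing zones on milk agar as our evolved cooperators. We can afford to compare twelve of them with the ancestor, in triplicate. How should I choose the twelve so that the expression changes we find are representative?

Full-sized clearing shows that an isolate makes LasB, but cooperating on casein also means secreting the aminopeptidase PaAP. Your forty may include rpoS mutants, which keep their halos and cheat on PaAP. RpoS controls hundreds of genes, so even a few could dominate your supposed signature of cooperator adaptation.

Screen before choosing, at 37°C with wild-type, rpoS and lasR references.

1. Keep isolates that grow clearly in 24 hours on ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as the only nitrogen source. Most rpoS mutants fail.
2. Require growth by 48 hours on M9 with 0.1% adenosine as the only carbon source, which checks LasR.
3. Retest the survivors in the liquid version of the first medium, from OD600 0.05. Wild type reaches about 1.3 in 18 hours, while partial mutants can fall far short.
4. Because this proxy has had little independent testing, sequence rpoS, lasR and psdR, and confirm good growth alone on casein.

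Draw twelve at random from those that pass, and include a reference strain with matching psdR status.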